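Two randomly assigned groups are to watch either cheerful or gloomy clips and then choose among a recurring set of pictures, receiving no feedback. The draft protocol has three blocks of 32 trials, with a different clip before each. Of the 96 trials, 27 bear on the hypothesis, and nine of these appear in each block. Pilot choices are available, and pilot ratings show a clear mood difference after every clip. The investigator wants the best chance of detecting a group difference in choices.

Move all 27 critical trials into the first block, keeping only necessary fillers beside them. The questions below work through this decision.

**1. Why change the order when every clip works?**

The ratings show only that every clip changes reported mood. Its effect on choices can still drop steeply with each block, for reasons that remain unknown. The draft collects two thirds of its important data when the effect may be much weaker. Give those late positions to secondary trials, accepting that they may understate mood effects. Any critical trials that do not fit should begin block two.

**2. What might the draft cost, and could extra trials help?**

Calculate the relative pooled effect, R = Σ w_b × λ^(b−1), from each block's share of critical trials, w_b, and the fraction surviving per block, λ. Assuming λ = 0.45 gives (1 + 0.45 + 0.2025)/3, or about 0.55. The required sample grows as roughly 1/R², so it about triples. Even λ = 0.7 nearly doubles it.

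Extra late trials help only when the noise they remove outweighs the dilution. Estimate the average choice proportion p and the within-group variance of true proportions τ² from the pilot. Then select the schedule whose n critical trials maximize R/√(τ² + p(1−p)/n).

**3. How should the effect be tested and checked?**

Register the first-block group difference as primary. Where critical trials occupy several blocks, counterbalance items and use mixed-effects logistic regression with group, block and their interaction. Numbering blocks from zero makes the group coefficient the initial effect. A computational model should scale mood's effect by λ^(b−1) and be compared with λ = 1.

Because support for these retention values is slim, graph choice differences between and within blocks. A stable pilot effect or a question about time course would justify spreading trials, and tasks with feedback need separate checking.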